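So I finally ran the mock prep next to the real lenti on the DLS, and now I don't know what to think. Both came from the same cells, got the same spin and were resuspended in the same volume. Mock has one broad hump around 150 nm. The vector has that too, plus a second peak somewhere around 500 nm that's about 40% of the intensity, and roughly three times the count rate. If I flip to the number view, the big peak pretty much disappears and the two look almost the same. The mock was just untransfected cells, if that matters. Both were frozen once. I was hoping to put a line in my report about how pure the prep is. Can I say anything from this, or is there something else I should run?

You can't claim purity from this, because DLS can't distinguish lentivirus from similarly sized vesicles, and your mock shows that those are probably present.

The 500 nm peak may well be the vector itself. Large particles scatter disproportionately, which explains why it vanishes in the number view and why triple the count rate doesn't mean triple the particles. Each cluster can still hold many virions. The likeliest sources are:

- VSV-G vector can self-aggregate at this size in buffers like PBS once the serum proteins that disperse it are removed. Pelleting or freezing may add to this, so compare before and after freezing, and resuspend gently for longer.
- Transfection complexes or debris may have pelleted with the vector, and your untransfected mock doesn't control for these. Make a mock with reagent and filler DNA. If it shows the peak, try a medium change, nuclease treatment and a sucrose cushion.

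First, dilute vector and mock in calcium-free PBS with and without 10% serum, below pH 7.4, and repeat DLS at fixed settings. Self-aggregates should shrink with serum, though formulations vary. Serum's own scattering can mask the peak, so confirm that more p24 passes a 0.2 µm filter with serum than without. If the peak persists, see whether anti-VSV-G beads remove it before calling it debris. Don't filter the stock, since clusters can hold active vector.

For a purity statement, measure p24 or titer per total protein, ideally with residual DNA. For now, you could write: "DLS showed a broad population near 150 nm in both vector and untransfected control preparations. The vector also showed a peak near 500 nm (about 40% of intensity), consistent with aggregates, possibly of the vector itself. Purity was not determined."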